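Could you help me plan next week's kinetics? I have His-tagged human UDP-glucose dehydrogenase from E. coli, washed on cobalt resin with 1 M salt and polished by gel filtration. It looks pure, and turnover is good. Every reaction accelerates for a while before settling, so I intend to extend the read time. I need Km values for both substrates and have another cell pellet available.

That early acceleration is the telling detail. It looks intrinsic, but points to UDP-4-keto-xylose, a host inhibitor that survives both salt and gel filtration. Longer reads would still give inflated Km values. Load lysate from your spare pellet and, before elution, run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak has passed. Elute and dialyze, then boil a concentrated sample for one minute and spin it down. Begin your titrations when the supernatant shows essentially no nucleotide at 262 nm and unboiled enzyme starts without a lag.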